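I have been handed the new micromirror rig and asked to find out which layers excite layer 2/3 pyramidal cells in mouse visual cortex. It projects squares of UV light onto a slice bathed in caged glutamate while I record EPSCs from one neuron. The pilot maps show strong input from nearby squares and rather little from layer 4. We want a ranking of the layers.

Each square will also excite parvalbumin (PV) interneurons, which fire first and probably stop some excitatory neighbors from spiking. Clamping my cell at chloride reversal cannot restore those spikes, and GABA-A blockers would cause epileptiform activity. The loss varies by layer, so my ranking could be wrong. I need PV-Cre mice expressing halorhodopsin, with 593 nm light from 7 ms before each flash until 60 ms afterward. I will confirm that PV spikes stop, map each cell with and without yellow light, and rank layers using the silenced maps, treating them as lower bounds.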